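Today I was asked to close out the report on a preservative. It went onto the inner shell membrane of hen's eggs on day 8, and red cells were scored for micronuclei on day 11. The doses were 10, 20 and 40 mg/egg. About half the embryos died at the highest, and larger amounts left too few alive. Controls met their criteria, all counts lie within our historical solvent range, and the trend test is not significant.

Deaths alongside flat counts make me ask whether the embryos died before they could receive an informative dose. That worry applies when strong toxicity holds dosing below about 1 mg/egg, and it would send me to a single day-9 application with fresh range-finding.

These eggs took 40 mg, far above that region. The dose-related deaths also show that the preservative reached the embryos, so I need no separate exposure analysis. The day-8 schedule did its job. I will report a valid negative up to the maximum tolerated dose and close the file.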